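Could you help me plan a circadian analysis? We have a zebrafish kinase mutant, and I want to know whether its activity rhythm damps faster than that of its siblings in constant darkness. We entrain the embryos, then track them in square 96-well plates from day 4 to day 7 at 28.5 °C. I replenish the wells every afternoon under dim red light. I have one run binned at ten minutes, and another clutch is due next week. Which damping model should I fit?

The afternoon replenishment gives your supposedly constant conditions a 24-hour cycle. Salt builds up as water evaporates, then drops just as the pipette disturbs the larvae. Behavior also reportedly fades sooner in refilled plates, and a model could mistake that for clock damping. Salinity is a plausible but untested cause, and the effect's size is unknown.

Collect next week's data under a seal, which larvae tolerate at these ages despite concerns about oxygen.

1. Load on the evening of day 4, with extra animals, bringing the embryo medium to rim height.
2. Wipe the rims dry and press optical qPCR film around each well. List wells with trapped air for exclusion, because bubbles interfere with detection.
3. Tune detection against video with the film in place, and leave the box shut until day 7.
4. Inspect the larvae and reject any additional wells with bubbles or leaks.
5. Fit a cosine with exponentially decaying amplitude, and compare decay rates between genotypes.

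To check the setup, run sealed controls under a light-dark cycle. Their daytime activity should remain high to the end.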